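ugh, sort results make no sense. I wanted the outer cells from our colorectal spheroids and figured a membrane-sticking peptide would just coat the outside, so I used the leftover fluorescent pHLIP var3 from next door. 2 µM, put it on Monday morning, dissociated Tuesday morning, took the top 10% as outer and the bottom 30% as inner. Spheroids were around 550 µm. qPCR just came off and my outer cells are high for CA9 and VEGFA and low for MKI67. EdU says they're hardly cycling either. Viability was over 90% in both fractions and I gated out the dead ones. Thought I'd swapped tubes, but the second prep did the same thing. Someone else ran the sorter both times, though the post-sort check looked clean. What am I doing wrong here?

Your sort probably worked, but the bright cells are the inner ones. pHLIP inserts into membranes at low extracellular pH and tends to stay there, so over a day the acidic core becomes much brighter than the rim. High CA9 and VEGFA with low MKI67 and EdU is just what you'd expect there in a 550 µm spheroid. Getting it twice with clean post-sort checks makes a swap unlikely.

Don't just reverse the labels, though. The outer 50 µm adsorbs a moderate amount of peptide, and the dimmest cells usually lie beneath it, roughly 50 to 100 µm deep.

To confirm these zones in your line, cryosection a few labelled spheroids through the equator and look for the brightest pHLIP near CA9 staining and inside the EdU-positive rim.

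For outer cells, I'd change the stain:

- Pulse intact spheroids with Hoechst 33342, starting around 1 µM for 15 to 30 minutes. Limited penetration makes the outer cells brightest.
- Check the depth on a section, and shorten the pulse if it reaches too far.
- Wash, dissociate quickly and keep cells cold, since Hoechst can be pumped out or transfer between cells. Use a far-red viability dye and sort the brightest and dimmest 20%.

If efflux is a problem or you lack a suitable laser, try a five-minute pulse of a CellTrace dye in protein-free buffer.

Keep the RNA you have, relabelled as pHLIP-high and pHLIP-low. You probably compared the core with the intermediate layer, leaving many outer cells between your gates. One prep with both stains would check that.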